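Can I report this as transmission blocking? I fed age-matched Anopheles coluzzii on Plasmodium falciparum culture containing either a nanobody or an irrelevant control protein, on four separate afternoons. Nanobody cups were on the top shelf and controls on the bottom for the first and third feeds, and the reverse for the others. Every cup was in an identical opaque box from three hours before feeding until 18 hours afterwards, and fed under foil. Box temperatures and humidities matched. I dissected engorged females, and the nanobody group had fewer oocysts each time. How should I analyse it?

Yes, go ahead with the standard analysis. Shelf position would worry me if it left one group darker around the blood meal. Darker mosquitoes tend to have higher oocyst prevalence and intensity, even when they feed at the same hour and take similar meals, so lit treatment cups can show spurious blocking against shaded controls.

However, all your cups were boxed identically and fed under foil. They had the same darkness whichever shelf they occupied, so there is no lighting difference to correct and no reason to repeat the feeds.

Fit a binomial model for infected versus uninfected mosquitoes and a negative binomial model for counts, allowing zero inflation if the data require it. Use treatment as a fixed effect, with random effects for feed and cup. Give efficacy as 100 × (1 − treated/control), with confidence intervals, for both prevalence and intensity. Show the control values alongside, looking for at least 50% infected and five or more oocysts per midgut. If the intervals exclude zero efficacy, attribute the reduction to your nanobody.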